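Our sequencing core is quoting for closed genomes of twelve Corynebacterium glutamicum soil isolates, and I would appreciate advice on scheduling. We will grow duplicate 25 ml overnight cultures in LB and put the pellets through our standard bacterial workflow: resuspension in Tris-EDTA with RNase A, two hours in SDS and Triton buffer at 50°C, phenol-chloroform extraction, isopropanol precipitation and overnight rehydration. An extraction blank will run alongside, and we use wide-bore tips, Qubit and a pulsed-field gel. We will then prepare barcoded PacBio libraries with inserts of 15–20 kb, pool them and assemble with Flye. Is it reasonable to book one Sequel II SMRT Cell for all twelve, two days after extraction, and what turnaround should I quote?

One SMRT Cell should be ample. Twelve genomes of roughly 3.3 Mb total about 40 Mb, so even a modest 10 Gb of HiFi reads gives around 250-fold coverage, with room for uneven pooling. Inserts of 15–20 kb should span the ribosomal operons and most other repeats, although an occasional isolate may resist closure. Your wide-bore tips and pulsed-field gel already address shearing.

The larger risk is that the cells will barely open. C. glutamicum has thick peptidoglycan linked to arabinogalactan and an outer mycolic acid layer, and your workflow contains nothing that digests that wall. Two hours in SDS and Triton will probably leave most cells intact, to be discarded during the phenol extraction. I cannot predict the exact yield, but I would expect too little long DNA from many or all of the isolates.

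A low Qubit reading would look just like poor growth in LB or a lost isopropanol pellet. Growth is an unlikely explanation if you harvest good cell pellets, but the blank only detects contamination, and the duplicates would fail together. You could therefore repeat the extraction with more culture and miss the cause. Comparing equal pellets with and without wall digestion would settle it. Even with good DNA, two days leaves almost no room for rehydration, the gel and library preparation.

I would add a lysozyme step before the detergents, starting at 20 mg/ml for two hours at 37°C, and try it against your standard method on split pellets from two isolates. Hold the booking until all twelve extracts meet your library input requirement, with most DNA above about 40 kb. Provisionally quote four to five weeks from receipt of cultures, allowing a week for the trial, one for extraction and quality checks, one for libraries and sequencing, and the remainder for assembly and the instrument queue.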